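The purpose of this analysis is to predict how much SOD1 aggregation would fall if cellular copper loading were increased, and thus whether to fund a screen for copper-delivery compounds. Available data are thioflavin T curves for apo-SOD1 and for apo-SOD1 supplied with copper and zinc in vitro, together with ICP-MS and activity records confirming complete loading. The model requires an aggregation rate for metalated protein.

The reconstituted sample's rate will enter the model only after validation. Added copper can oxidize cysteines, undetected by ICP-MS or activity, and could inflate the predicted benefit. We will compare maleimide-PEG thiol labeling in apo, reconstituted and as-isolated protein, assay aggregation where as-isolated protein aggregates, and retest reconstituted material after metal removal. Acceptance requires both retained thiols and recovered aggregation. Otherwise, inputs will come from as-isolated and apo-protein at their measured occupancies, and the funding recommendation will identify any prediction for full loading as an extrapolation.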